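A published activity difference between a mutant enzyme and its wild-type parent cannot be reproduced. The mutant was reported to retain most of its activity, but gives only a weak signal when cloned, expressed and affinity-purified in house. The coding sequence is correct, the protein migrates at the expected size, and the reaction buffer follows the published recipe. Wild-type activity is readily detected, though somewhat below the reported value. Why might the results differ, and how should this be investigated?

Most likely the mutant is less stable than wild type, and your preparation contains less active enzyme than the authors' did. Correct size says nothing about folding, and the slightly low wild-type activity fits a shared stress that affects the mutant more.

I would consider these causes, in order:

1. The mutant misfolds or decays during preparation. Express at 16 to 18 °C if using bacteria, purify cold within a day, include 10% glycerol, and assay before freezing. Adding 0.1 mg/mL BSA to enzyme dilutions limits surface losses.

2. The construct or host differs. A solubility tag such as MBP or different boundaries can mask a defect, and GST, which dimerises, may exaggerate one, even when wild type works with either tag. The host may supply an activating modification or partner. Match these, including whether the tag was removed, and replenish any cofactor lost during purification. If your tag differs from theirs, compare mutant and wild type with each tag and after cleavage, since both results could be right for their own constructs.

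3. The assay conditions differ beyond the buffer. A raised Km or temperature sensitivity may appear only in your setup. Titrate substrate and cofactor, and try a lower temperature.

4. The published value is too high. An endpoint taken after wild type has plateaued flatters a weak mutant, as does contaminating enzyme. Measure initial rates at several enzyme concentrations, with a catalytically dead control purified on fresh resin.

The quickest way to separate these is to prepare both proteins side by side and assay the soluble lysate (if background permits), fresh eluate and final material, normalising to the amount of enzyme in each. A falling mutant to wild-type ratio identifies the damaging step. If it is low throughout, run size exclusion and a thermal melt. Aggregation or early melting supports a folding problem, whereas normal behaviour points towards activation or assay conditions.

Meanwhile, ask the authors for their plasmid, working protocol and ideally some protein, since testing their material in your assay separates preparation from measurement. If three independent, well-behaved preparations remain weak with matched constructs and conditions, report the discrepancy with that evidence.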